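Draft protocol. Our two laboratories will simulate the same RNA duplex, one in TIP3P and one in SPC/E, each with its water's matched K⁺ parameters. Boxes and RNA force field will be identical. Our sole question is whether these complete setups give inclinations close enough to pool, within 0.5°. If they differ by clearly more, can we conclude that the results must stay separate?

Comments. Two ingredients change together here, which ordinarily prevents assigning an effect to either. Indeed, higher inclination in SPC/E comes mainly from its potassium parameters, which increase binding at phosphates and the major groove.

That may well happen here, but it misleads only someone who names a cause. You are comparing whole setups, and an excessive gap forbids pooling whatever produces it. Your conclusion would stand, so proceed as drafted.

1. Run independent replicates of each setup.
2. Average inclination, excluding two pairs at each end.
3. Estimate the difference and its uncertainty.
4. Keep the results separate if the difference clearly exceeds 0.5°.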